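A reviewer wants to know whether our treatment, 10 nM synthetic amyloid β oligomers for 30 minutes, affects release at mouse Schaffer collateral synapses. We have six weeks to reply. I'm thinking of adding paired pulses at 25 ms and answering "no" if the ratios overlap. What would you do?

Spend those weeks on FM1-43 imaging, because your treatment can increase release even when the ratios overlap. Load treated and vehicle slices, wash in ADVASEP-7, and destain at 5 Hz, capturing images every 15 seconds. Labs get differing results, so you need the direction in your own preparation. Use paired pulses only as corroboration, with 100 µM cyclothiazide in both groups and time-matched slices without it. Answer the reviewer with the destaining half-lives, reporting increased release if the treated slices lose dye faster.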